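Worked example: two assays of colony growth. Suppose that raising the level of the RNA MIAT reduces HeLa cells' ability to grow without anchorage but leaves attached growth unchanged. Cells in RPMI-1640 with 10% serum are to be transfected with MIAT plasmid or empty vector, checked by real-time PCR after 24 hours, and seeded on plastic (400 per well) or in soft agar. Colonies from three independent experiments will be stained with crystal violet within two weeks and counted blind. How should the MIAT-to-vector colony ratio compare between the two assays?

The MIAT-to-vector ratio should be below 1 in soft agar and close to 1 on plastic.

The two assays ask different things of a cell. On plastic, it can attach, spread and receive survival and growth signals through its integrins. Since MIAT leaves attached growth unchanged, both groups should form about the same number of colonies. In soft agar, the cell must survive and divide without a surface to grip. This is the ability that MIAT reduces, so fewer MIAT cells will grow into countable colonies, and the colonies that do form may be smaller.

For illustration, suppose that 400 cells on plastic give 160 colonies with vector and 156 with MIAT, a ratio of about 0.98. If equal seedings in agar give 100 and 60 colonies, that ratio is 0.60. These numbers are invented, since the premise gives the direction of the effect but not its size. Calculate both ratios within each of the three experiments, using a fixed size cutoff for each assay, and then compare them across experiments. Dividing by the matching vector count allows for the different plating efficiencies of the two assays and for the stress of transfection, which both groups share.

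One might wonder whether an effect seen in serum-fed culture would hold for a tumour in an animal. That would matter if we were claiming that MIAT suppresses tumour growth. Here, both the supposed effect and the measurements concern cultured HeLa cells, so their behaviour in an animal cannot alter either ratio.

The plastic result is what makes the agar result informative. If MIAT simply killed cells or slowed division generally, colony formation would suffer in both assays. A fall confined to agar points to a specific loss of anchorage-independent growth.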